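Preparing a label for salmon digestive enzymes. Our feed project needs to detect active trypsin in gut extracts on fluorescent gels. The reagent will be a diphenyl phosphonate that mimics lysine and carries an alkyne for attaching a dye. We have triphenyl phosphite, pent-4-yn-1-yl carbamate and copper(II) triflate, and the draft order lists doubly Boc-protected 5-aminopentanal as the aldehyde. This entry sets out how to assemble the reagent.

That doubly Boc-protected aldehyde will condense in 5% yield at best, possibly because the Lewis acid removes one Boc group.

1. Substitute 5-azidopentanal, which cannot cyclise as the mono-Boc aldehyde does. Small azides can explode, so shield small batches and never distil them.
2. Stir with the carbamate, phosphite and catalytic copper triflate in dichloromethane for 16 hours at room temperature, without reductants, which promote cycloaddition. Expect roughly two-thirds yield, although precedent is limited. Other phosphites may need different conditions.
3. Release the amine using polymer-supported triphenylphosphine in THF with water for about 72 hours, because this spares the esters.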